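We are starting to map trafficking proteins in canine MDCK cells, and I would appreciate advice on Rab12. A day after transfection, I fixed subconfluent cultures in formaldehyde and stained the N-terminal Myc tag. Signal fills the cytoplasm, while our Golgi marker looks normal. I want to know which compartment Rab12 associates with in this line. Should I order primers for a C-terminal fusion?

Extract with digitonin before fixing, using your existing construct. Fixative traps soluble Rab12, which can conceal the Golgi pool wherever the tag sits.

Chill 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate. Rinse live cells twice with this buffer, then add it with 40 µg/mL digitonin for five minutes on ice. Rinse, soak for five minutes in fivefold buffer, rinse at normal strength, and fix.

These are HeLa conditions and other labs report uneven success, so compare unextracted MDCK cells, looking for reduced haze and preserved Golgi shape.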